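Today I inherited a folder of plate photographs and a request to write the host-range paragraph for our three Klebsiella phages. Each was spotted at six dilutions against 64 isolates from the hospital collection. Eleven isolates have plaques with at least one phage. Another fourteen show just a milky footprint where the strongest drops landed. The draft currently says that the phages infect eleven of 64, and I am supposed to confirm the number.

I can only defend "at least eleven". Those footprints might be enzyme activity, or they might conceal replication that never becomes visible in agar.

For every footprint-only pair, I will shake log-phase cells with a tenth as many phage for 24 hours at 37 °C, comparing initial and final supernatant titres on the propagation strain. I need duplicates, an independent repeat, and phage-only and bacteria-only tubes. Consistent increases beyond titration error and the controls will join the total, labelled as broth amplification. Meanwhile, the draft will call those fourteen unresolved.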